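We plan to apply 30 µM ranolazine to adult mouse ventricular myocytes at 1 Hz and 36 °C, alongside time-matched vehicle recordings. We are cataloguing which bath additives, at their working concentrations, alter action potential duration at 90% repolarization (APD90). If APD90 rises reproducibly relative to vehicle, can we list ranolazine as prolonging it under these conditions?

Best answer: Comparing a response with and without one blocker lumps all of its actions together. That misleads when the difference is then assigned to a particular target. The calcium binder BAPTA-AM, for example, can stall general cellular recycling and so overstate calcium's specific role in clearing mitochondria.

Your drug probably has extra actions too. It prolongs mouse APD90 despite inhibiting late sodium current, and despite the near absence of its usual off-target, IKr. The more selective eleclazine shortens APD90, so ranolazine would give a false picture of late current's role.

Your catalogue, though, asks only what the additive does overall, and every action legitimately counts towards that. So yes, list it. Report the percentage change from each cell's baseline beside the vehicle values, with the species, concentration, temperature and pacing rate.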